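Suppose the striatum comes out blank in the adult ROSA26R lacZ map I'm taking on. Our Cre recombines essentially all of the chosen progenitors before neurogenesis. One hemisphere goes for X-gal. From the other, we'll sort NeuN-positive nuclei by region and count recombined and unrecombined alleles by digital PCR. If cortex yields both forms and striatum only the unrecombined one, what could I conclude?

This is an argument from missing label, and labels can go missing when ancestors escape marking or descendants fail to express the mark. Either could make a supplied striatum look empty. ROSA26R generally labels adult forebrain well, but seems to miss some neurons in Fgf8-CreER and Fgf17-CreER lineages, for no known reason. Experience varies among labs, so with staining alone I would check recombination and then try a neuronal reporter.

But our progenitors are marked fully and early, and a silent reporter can only deceive an assay that needs expression. PCR reads the excision itself, which a descendant inherits whether or not it makes any enzyme. The cortical sample would show that we can detect it.

I could therefore take the blank at face value, without another cross: these progenitors contribute no surviving striatal neurons, down to the PCR's detection limit.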